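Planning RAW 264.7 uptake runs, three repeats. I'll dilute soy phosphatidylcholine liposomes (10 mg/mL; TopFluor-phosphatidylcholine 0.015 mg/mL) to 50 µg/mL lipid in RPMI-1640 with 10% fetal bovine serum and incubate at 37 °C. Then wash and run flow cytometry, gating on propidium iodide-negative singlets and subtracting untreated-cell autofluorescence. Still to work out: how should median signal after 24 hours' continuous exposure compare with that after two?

Macrophages continually endocytose liposomes, and the TopFluor label accumulates in endosomes and other cell membranes. It stays fluorescent at lysosomal pH and, at roughly 0.13 mol% of the lipid, is too dilute to self-quench appreciably. Could cell division cancel the gain? RAW 264.7 cells may divide once or twice in 24 hours, sharing their label between daughters, but those daughters keep taking up liposomes, and exposure lasts twelve times longer. Division and label efflux should only flatten the rise. The background-subtracted median should therefore be clearly higher at 24 hours than at two, probably by severalfold, though likely less than the twelvefold expected from strictly linear accumulation.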